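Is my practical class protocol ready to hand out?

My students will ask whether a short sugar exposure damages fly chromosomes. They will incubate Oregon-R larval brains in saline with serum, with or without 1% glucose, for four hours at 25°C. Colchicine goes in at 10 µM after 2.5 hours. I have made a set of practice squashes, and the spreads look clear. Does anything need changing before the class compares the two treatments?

Anyone who saw "glucose plus colchicine" and declared your comparison skewed would be overlooking the genotype. That combination causes trouble in pyridoxal kinase mutants, which are short of pyridoxal phosphate. After incubation in 1% glucose, a large minority of their mitotic cells hold on to a spindle despite the drug, and having 1.7 mM tyrosine present throughout cuts that fraction by about half.

Oregon-R is wild type. Its brain cells lose their spindles under standard colchicine treatment even in glucose, so you can hand out the protocol without any supplement.

Have the class finish the 90 minutes in colchicine, then carry out hypotonic treatment, fixation and squashing. Code the slides so that nobody knows which dish they are scoring. Across the class, try to reach 800 metaphases from eight or more brains per treatment. Each brain gets its own value of 100 × aberrations / metaphases, and those values are what you compare. Warn the students that breaks will be rare, probably below one per hundred cells in either dish.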